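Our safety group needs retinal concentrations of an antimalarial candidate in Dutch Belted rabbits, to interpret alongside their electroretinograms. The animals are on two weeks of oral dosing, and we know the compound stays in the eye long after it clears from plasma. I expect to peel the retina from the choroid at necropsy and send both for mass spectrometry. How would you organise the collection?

Fix the globes briefly before peeling, having first sampled aqueous and vitreous in situ. That persistence suggests melanin binding, and freshly peeled retina carries pigment. Just 1% of tissue holding a hundredfold higher concentration doubles the retinal value.

Start with 90 minutes at room temperature, submerged in 10% neutral buffered formalin, which firms the layers for cleaner separation. Pigmented rat eyes appear to retain most of their drug, but rabbits need their own validation. Adjust the timing using histology, and calculate recovery as 100 × fixed/fresh concentration in paired eyes, keeping the posterior layers together.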